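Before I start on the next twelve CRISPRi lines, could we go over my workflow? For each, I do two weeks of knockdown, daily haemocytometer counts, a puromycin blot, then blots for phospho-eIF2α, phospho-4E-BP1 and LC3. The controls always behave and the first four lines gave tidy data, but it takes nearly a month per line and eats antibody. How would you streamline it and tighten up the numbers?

Your workflow is mostly sound, so I'd mainly run lines in parallel.

1. Stagger two batches of six, each with non-targeting controls and one finished line as a reference. Keep the two weeks, and confirm knockdown by qPCR.
2. Replace daily counts with 96-well imaging in triplicate and fit doubling times. Without an imager, count at each passage.
3. Swap the puromycin blot for a 30-minute O-propargyl-puromycin pulse and flow cytometry, with a cycloheximide control. Validate this on a finished line first.
4. Freeze lysates and blot them together, cutting membranes near 25 kDa and reusing primaries. Run LC3 and 4E-BP1 separately because they overlap, and normalise phospho-signals to their totals.
5. Phospho-eIF2α blots can miss mild, chronic stress even when controls behave. If translation falls with flat blots, try an internally normalised ATF4 uORF flow reporter, confirming increases by ISRIB reversal and genetic rescue.

Use three independent knockdowns, harvested at matched density and time after feeding. Save bafilomycin flux tests for lines where LC3 changes.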